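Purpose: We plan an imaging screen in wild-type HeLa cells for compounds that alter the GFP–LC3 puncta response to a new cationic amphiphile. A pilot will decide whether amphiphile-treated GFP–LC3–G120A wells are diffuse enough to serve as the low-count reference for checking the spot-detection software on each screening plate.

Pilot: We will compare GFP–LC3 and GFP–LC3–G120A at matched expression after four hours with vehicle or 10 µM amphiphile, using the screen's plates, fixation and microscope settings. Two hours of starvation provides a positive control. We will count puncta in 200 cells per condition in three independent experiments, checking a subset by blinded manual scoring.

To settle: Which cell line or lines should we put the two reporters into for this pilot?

G120A cannot be conjugated to lipid, but that does not guarantee it will stay diffuse. It can still bind p62 and be drawn into protein aggregates, especially at high expression. A cationic amphiphile is likely to collect in lysosomes and may slow their turnover, so p62 bodies could build up over four hours and recruit the mutant. The compound could also produce spots of its own if it fluoresces where it accumulates. Either would spoil our low-count reference, and our pilot needs to show whether that happens under screening conditions.

It is tempting to use an ATG5 or ATG7 knockout as a cleaner background, since any puncta there must be independent of lipidation. However, those cells accumulate p62 bodies even without treatment, so we could reject a reference that works perfectly well in our screen. A p62 knockout could mislead us in the opposite direction by removing the structures that would trap G120A on the real plates. Removing endogenous LC3 and its relatives would likewise change both cargo clearance and competition for binding sites. Such lines could help explain puncta, but our decision depends only on whether the puncta appear.

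Nor do we expect wild-type cells to convert the mutant into a membrane-bound form, because their conjugation machinery needs the glycine it lacks. Matched expression addresses differences due to reporter abundance, the vehicle wells reveal baseline aggregation, and starvation shows whether the normal reporter responds. If swollen lysosomes make diffuse GFP look patchy enough to fool the software, our blinded manual scoring should reveal the disagreement.

We should therefore put each reporter separately into the same wild-type HeLa stock we will use for the screen, with no additional line. We cannot yet say whether treated G120A wells will be diffuse enough, but we can be confident that this is the right background in which to find out.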